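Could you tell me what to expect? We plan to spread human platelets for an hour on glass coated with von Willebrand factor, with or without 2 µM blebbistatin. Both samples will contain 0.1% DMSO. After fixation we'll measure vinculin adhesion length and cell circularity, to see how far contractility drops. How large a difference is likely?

Many would worry about the solvent, but yours is matched between samples. My concern is that both measurements describe a finished product, several steps from the activity you care about. If a fraction of that activity completes the product, the rest can vanish unnoticed. Badly impaired bacterial sensor kinases, for instance, can still give a full reporter response in cells.

On fibrinogen, about 1 µM blebbistatin halves platelet traction, yet low doses barely alter adhesion length or outline, probably because little myosin activity is needed to establish them. I suspect that your coating will also give little difference, which you could mistake for preserved force.

Look inside the structures, where mild inhibition loosens the packing. With STED at about 20 nm per pixel, measure background-subtracted phalloidin intensity per bundle width and myosin IIA cluster intensity. Both fall on fibrinogen. On separate coverslips, use STORM to see whether vinculin nanoclusters become larger and less dense. Validate these measures on your coating by running 3 µM blebbistatin on fibrinogen alongside, and confirm the force loss on microposts coated with von Willebrand factor.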